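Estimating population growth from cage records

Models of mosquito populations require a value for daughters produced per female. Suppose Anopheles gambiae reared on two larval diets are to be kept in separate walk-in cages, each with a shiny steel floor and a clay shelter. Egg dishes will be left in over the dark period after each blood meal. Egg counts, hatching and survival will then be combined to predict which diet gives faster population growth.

The prediction depends first on getting the eggs into the dishes. On every collection night, stand each dish close to its shelter and illuminate it with a dim, directed lamp until morning. Use the same arrangement in all cages, and leave the room's light cycle unchanged.

Without that light, females often deposit eggs on reflective flooring, which probably resembles water to them. The loss carries straight into the estimate:

Daughters per female = lifetime eggs per female × proportion hatching × survival to adulthood × proportion female.

Whatever share of the eggs is missed, the answer falls by the same share. Unequal losses between cages can also masquerade as an effect of diet. No standard correction exists, because the usual size of the loss is unknown.

Support for the lamp comes from practice with a single strain background, so verify recovery in each cage. Wipe marked floor squares before dusk, count their eggs next morning, and scale up to the full floor area. Divide dish eggs by dish plus floor eggs. Use dish counts alone only if this fraction is high and similar for both diets.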